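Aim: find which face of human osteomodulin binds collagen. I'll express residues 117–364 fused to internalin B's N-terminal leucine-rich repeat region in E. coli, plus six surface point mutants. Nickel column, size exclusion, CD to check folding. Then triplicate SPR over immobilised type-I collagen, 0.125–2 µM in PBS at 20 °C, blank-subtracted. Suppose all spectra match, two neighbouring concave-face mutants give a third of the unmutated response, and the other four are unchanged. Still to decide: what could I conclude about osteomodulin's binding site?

The material reaching the chip is a bacterially made osteomodulin core attached to internalin B, so the first question is whether the signal belongs to the fusion partner. Internalin B is identical in all seven proteins. If it supplied most of the binding, two substitutions in osteomodulin would be unlikely to remove two-thirds of the response. It could contribute to the remaining third, which an internalin B control would test, but that would not explain the difference. Creating an artificial site that depends on two neighbouring native residues is also unlikely, particularly if they lie away from the junction.

Next comes what was left behind. The construct lacks the terminal regions, including the sulfated N-terminal tyrosines, and E. coli adds no native glycans. These could alter affinity or provide additional contacts in full-length protein. To overturn the result, however, they would have to block or replace the core's binding surface, and the concave face is a usual ligand-binding surface in this family. Their absence limits the completeness of the map more than its validity.

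Finally, protein could be lost to aggregation or misfolding before injection. Explaining the response this way would require roughly two-thirds or more of each affected preparation to be inactive. Size exclusion and matching CD spectra argue strongly against that, while two adjacent sensitive positions and four tolerant ones fit a localised interface. The nearly identical masses make responses comparable at equal concentrations.

The supported conclusion is that osteomodulin's repeat domain binds type-I collagen through its concave face, with the two residues in or immediately beside the site. The other four residues are individually unimportant under these conditions. A one-third response does not necessarily mean threefold weaker affinity, and additional contacts from the omitted regions remain possible.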